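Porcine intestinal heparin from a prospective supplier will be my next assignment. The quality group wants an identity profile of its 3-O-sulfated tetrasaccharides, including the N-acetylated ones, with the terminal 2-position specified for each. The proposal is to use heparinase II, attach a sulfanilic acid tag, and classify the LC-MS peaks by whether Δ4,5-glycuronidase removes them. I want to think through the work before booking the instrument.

What catches my eye is that every 2-O-sulfate call would depend on an enzyme doing nothing. With tagged bovine mucosal digests, glycuronidase regularly leaves 3-O-sulfated tetrasaccharides whole although their terminal 2-OH is free. That is established for fully N-sulfated bovine species. It remains an open question for porcine heparin and N-acetylated fragments, so I can't presume mine are exempt.

My starting point will be Δ4,5 2-O-sulfatase, which gives a positive signal for the group I care about. I'll take 100 µL of tagged digest up to 500 µL in 5 mM sodium phosphate, pH 7.0, and add 20 milliunits. Another aliquot gets 20 milliunits of glycuronidase, and a third gets no enzyme. All will stand for 24 hours at room temperature before LC-MS.

To check the enzymes in this material, I'll look for removal of ΔIIs-IIsglu by glycuronidase and conversion of ΔIs-IIsglu by sulfatase. With both working, anything untouched by either goes down as a probable free 2-OH. I'll reserve the 2-O-sulfated entries for peaks that sulfatase makes 80 Da lighter.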